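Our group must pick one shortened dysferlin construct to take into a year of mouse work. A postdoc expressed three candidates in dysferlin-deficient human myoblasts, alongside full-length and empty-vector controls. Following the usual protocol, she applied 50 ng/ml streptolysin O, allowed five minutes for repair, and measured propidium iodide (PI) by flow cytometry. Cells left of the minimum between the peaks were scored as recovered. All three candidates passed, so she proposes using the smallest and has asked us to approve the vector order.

Hold the order until the constructs have been compared with a gate at the upper edge of the no-toxin population, after one to two minutes of repair, across several doses. A construct that restores only part of the function may leave cells slightly permeable. They appear as a displaced dim peak or a shoulder, which her gate scores as recovered. Light wounding and five minutes of recovery may also let a weak construct look as good as the full-length protein.

She can overlay the existing files today, but the decision needs a new run.

1. Bind toxin to all five lines for five minutes on ice, starting with 50–300 ng/ml and adjusting for batch activity. Include no-toxin and calcium-free samples.
2. Transfer to 37 °C with calcium for one to two minutes, then return to ice. Keep a five-minute series to separate delayed from lasting failure.
3. Add PI only after chilling, for five minutes in every tube. Earlier addition would label cells that subsequently reseal.
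4. Set the gate at the no-toxin peak's 99th percentile, leaving out dead cells. Check each line's baseline, and do not move the gate between doses.
5. At each dose, compute the percentage incompletely resealed as 100 × (P − P₀)/(100 − P₀). Here P is the percentage above the gate with toxin, and P₀ is that without.
6. Overlay the histograms, note dim-peak medians, and tabulate intermediate and bright cells separately. The calcium-free peak defines bright.
7. Verify similar permeabilization without calcium, including a nonsaturating dose, so that lighter wounding is not mistaken for rescue.

Choose the smallest construct that tracks full-length dysferlin at doses where that control mostly reseals but is starting to struggle. Empty-vector cells must do clearly worse there, or the assay cannot show rescue.

This procedure rests on limited fibroblast evidence, with mixed results elsewhere. She should confirm the ranking by imaging attached myoblasts before committing animals.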